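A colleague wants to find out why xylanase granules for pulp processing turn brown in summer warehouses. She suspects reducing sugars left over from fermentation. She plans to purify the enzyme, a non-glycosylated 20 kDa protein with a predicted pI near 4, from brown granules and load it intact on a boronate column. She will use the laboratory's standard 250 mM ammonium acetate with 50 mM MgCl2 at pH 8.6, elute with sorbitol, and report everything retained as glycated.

The weakness is that this plan could support her suspicion even if the enzyme were hardly glycated. With at least one protein of this size and acidity, unstressed material binds heavily at 250 mM, and magnesium also increases retention. Nonspecific binding is the likely explanation. In plain 100 mM buffer, only a few percent of that material binds, while most glycated protein in stressed samples is still captured.

She should add enzyme from fresh granules as a control and start with 100 mM ammonium acetate, pH 8.6, omitting MgCl2. The eluent should be that buffer plus 400 mM sorbitol. Duplicate injections of fresh and brown samples at 100 and 250 mM will show whether her xylanase responds the same way. Should fresh enzyme still bind strongly, or the two become indistinguishable, she needs intact masses of the retained and unretained fractions, looking for glycans or 162 Da additions.

I recommend approving the work with these changes, and linking glycation to browning only if the brown granules repeatably give far more bound enzyme than a low fresh control.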